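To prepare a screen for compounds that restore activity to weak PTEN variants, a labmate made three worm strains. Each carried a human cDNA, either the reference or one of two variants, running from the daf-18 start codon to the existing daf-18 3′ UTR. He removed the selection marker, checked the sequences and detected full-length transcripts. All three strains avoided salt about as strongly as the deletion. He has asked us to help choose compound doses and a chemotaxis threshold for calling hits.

Doses and thresholds must wait until the reference strain rescues. At present, a compound that made a variant work exactly like normal PTEN would still score as a failure.

The construct is the first suspect. PTEN between the daf-18 promoter and 3′ UTR can yield intact mRNA and null behavior, even though a differently built single copy restores function. Low protein output is a plausible but unproven cause. He should proceed as follows.

1. Rebuild with the native promoter, GFP::T2A, in-frame reference PTEN with its stop codon, and the unc-54 3′ UTR, followed by a loxP-flanked cassette encoding neomycin resistance and pharyngeal GFP. This is the essential change. Adopt all of it, because the evidence is limited to this gene and the parts have not been tested separately.

2. Cut immediately after the start codon and use homology arms of about 500 bp on either side of the worm reading frame. Leave the marker in this time. Expression begins on integration, and the marker helps with crosses.

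3. Use the same guide and arms to make a null that omits PTEN.

4. Assay reference, null and wild type on one day. Form gradients overnight from a 50 mM NaCl plug, then run 100–200 adults per plate for 40 minutes. With A animals in the salt zone and B in the control zone, calculate (A−B)/(A+B) for each replicate plate. Incomplete rescue is usable if its distance from the null comfortably exceeds plate variation.

5. Should rescue fail, overexpress the cDNA from an extrachromosomal array in the relevant tissue. Success there suggests that the knock-in's expression needs more work, whatever RT-PCR shows.

6. Once the reference works, remake both variants identically and add inactive PTEN-G129E, which should resemble the null.

Only variants that fall clearly below the working reference are worth screening, and that gap gives him the basis for a hit threshold.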